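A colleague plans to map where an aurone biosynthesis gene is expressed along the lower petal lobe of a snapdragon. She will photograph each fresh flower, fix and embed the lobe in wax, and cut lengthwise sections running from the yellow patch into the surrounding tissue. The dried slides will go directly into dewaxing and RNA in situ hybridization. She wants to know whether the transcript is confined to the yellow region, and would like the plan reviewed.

The plan needs one more step between drying and dewaxing. Although aurone glycosides dissolve in water, yellow regions of snapdragon petals can still be visible in wax sections, as can magenta ones. The colour can then vanish during dewaxing and in situ processing. Evidence for both observations is thin, but her schedule risks erasing a useful record unseen. Her flower photographs show a curved surface, whereas her signal will lie in a thin slice.

She should examine the slides with the wax in place, photograph any colour, and record the slide and section for every image. After hybridizing as usual, she can find each section again and use its picture as a guide to the yellow region. Faint yellow could already have been extracted, so a colourless stretch does not prove that the living tissue lacked pigment.

Why would a soluble pigment last through embedding and disappear afterwards? The reason isn't established, and her decision doesn't depend on it. Whatever the explanation, she should take the pictures before the slides enter the first dewaxing bath.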